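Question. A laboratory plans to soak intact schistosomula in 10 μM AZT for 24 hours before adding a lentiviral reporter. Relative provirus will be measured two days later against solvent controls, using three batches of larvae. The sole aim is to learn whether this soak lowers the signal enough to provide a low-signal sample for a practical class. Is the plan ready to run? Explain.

Model answer. The drug is applied outside an animal and must act within it. Such treatments may never reach their targets, which misleads anyone who takes an unchanged reading to mean that the targeted process is absent. In schistosomula, antiretrovirals can indeed leave the provirus signal intact, possibly for this reason, so transduction is judged by heat-inactivated vector and vector–genome junctions.

This laboratory, however, is making no claim about transduction. It asks only what the soak does to the reading. Roughly equal signals, the likely outcome, would correctly show that the soak is unsuitable, whatever the explanation. The plan can run as written.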